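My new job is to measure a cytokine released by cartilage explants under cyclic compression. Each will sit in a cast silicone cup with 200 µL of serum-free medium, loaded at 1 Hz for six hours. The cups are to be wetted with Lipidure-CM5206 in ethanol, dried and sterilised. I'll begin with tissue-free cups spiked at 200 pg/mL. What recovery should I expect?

To predict full recovery, I'd have to assume that a polymer stays wherever it dries. Yet this one is carried by a solvent that scarcely enters the material being coated. Under those circumstances the chains probably just rest on top, and can't be counted on to cover the surface once it is back in liquid.

My substrate is silicone, my solvent is ethanol, and each cup holds only 40 pg of cytokine, with no serum to compete for the wall. I suspect recovery will fall short, though I can't put a figure on it for this rubber and protein. Later, the same loss would make the cartilage seem to secrete less than it does.

The evidence is narrow and concerns albumin in PDMS channels. There, this MPC polymer can give next to no protection when applied from ethanol. At 0.5 wt% in 1:9 (v/v) ethanol/chloroform it does block, even after ethanol washing and heat sterilisation, probably because the PDMS swells and then closes around the chains.

I'll dissolve 71 mg in 1 mL ethanol plus 9 mL chloroform, in glass in the hood, and briefly treat spare cups. Residual chloroform harms cells, so they must dry until their size recovers and their mass stops falling. After sterilising and rinsing, I'll run the six-hour spike in these, in ethanol-coated cups and in bare ones, and choose by measured recovery.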